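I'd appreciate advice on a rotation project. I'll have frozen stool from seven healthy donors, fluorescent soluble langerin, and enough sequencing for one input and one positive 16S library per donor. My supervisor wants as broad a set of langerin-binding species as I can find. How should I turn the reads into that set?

Each positive library samples cells after staining and sorting, and can contain variants that its input library missed. Strains matching the recurring ones can bind specifically, so routinely discarding these variants as contamination narrows your search.

Score only variants detected in the input. List the recurring extras separately, and stain pure cultures of all their matching species with 25 µg/mL langerin in 2 mM CaCl₂. Demand inhibition by both 20 µg/mL mannan and 10 mM EGTA, tested separately. Report successes as strains that bind as grown, without claiming they were sorted or came from donors.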